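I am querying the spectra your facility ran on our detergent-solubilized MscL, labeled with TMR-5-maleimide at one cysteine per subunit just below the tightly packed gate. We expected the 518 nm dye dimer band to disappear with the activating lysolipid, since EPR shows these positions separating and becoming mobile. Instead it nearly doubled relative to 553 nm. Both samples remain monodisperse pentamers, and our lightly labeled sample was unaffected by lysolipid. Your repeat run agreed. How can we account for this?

My best bet is that opening gives the dyes room to stack. The 518 nm band reports face-to-face contact, which requires the right orientation as well as proximity. TMR-5-maleimide has almost no linker, so the closed gate may hold the dyes close but unable to pair. Once the sites loosen, neighbors can align even though the attachment points are farther apart on average. That fits both the separation and the mobility seen by EPR.

Your controls support this. Monodisperse pentamers argue against aggregation, and the unchanged lightly labeled sample argues against a direct lysolipid effect on isolated dyes.

The main alternative is that several rhodamines distort the channel, so the heavily labeled protein undergoes a different transition from the spin-labeled one. Less likely, lysolipid changes how the dyes partition into the micelle, favoring pairing without opening. Light labeling could miss that because few dyes have partners.

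I would check in this order:

- Compare the existing spectra at equal protein concentration, after subtracting matched blanks. Real stacking raises 518 nm at the expense of 553 nm, whereas scattering lifts the baseline at 650 to 700 nm. Fluorescence should also fall.
- Measure anisotropy at both labeling levels, with and without lysolipid. Energy transfer between identical dyes (homo-FRET) lowers it, so separation should raise the heavily labeled value while the lightly labeled one stays nearly constant. Check that the mean lifetime is similar in all four, since shortening it also raises anisotropy.
- Titrate lysolipid at the detergent concentration used for EPR, fitting anisotropy and absorbance separately because their midpoints can differ. A match with EPR would tie the signal to gating, and an isosbestic point would support a simple conversion between monomer and dimer.
- Repeat at roughly two and four dyes per pentamer. A change in amplitude alone is expected, while a shifted midpoint suggests that the label perturbs gating and you should use less.
- Add a known gating mutation. The transition should shift with ease of opening, whereas a micelle effect should depend only on the lysolipid mole fraction.

If these agree, follow separation by anisotropy and use A518/A553 as an empirical state marker, without converting either to distance. Otherwise, move the cysteine to a more exposed position, or check the labeled channel by patch clamp after reconstitution.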